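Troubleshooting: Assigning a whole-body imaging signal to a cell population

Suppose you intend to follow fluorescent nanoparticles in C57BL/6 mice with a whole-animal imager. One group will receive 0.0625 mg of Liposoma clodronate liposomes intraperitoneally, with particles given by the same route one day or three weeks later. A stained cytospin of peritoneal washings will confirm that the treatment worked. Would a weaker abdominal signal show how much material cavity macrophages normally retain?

**Problem:** The difference cannot be assigned to cavity cells. This dose also eliminates most Kupffer cells within a day, and the liver can contribute to the abdominal signal. A cytospin looks the same whether or not the liver is affected.

**Check:** Inject three or four mice with liposomes and an equal number with PBS. After 24 hours, count total and TIM4-positive macrophages in washings, liver and omentum. Repeat this for the three-week session. The liver restocks with Kupffer cells that lack TIM4, so include them in your gate, and do not treat a recovered count as an unchanged organ.

**Remedy:** Image the excised liver, omentum and lavage cells separately to locate the particles. You could also try restoring 100,000–200,000 purified congenic cavity macrophages intraperitoneally on day eight. Any rescue may be ambiguous, as donor cells enter the omentum of depleted mice, so record where they settle.

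**Decision:** Describe the whole-abdomen difference as the result of macrophage loss at multiple sites, and use the separate tissue measurements to assess retention in the cavity.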